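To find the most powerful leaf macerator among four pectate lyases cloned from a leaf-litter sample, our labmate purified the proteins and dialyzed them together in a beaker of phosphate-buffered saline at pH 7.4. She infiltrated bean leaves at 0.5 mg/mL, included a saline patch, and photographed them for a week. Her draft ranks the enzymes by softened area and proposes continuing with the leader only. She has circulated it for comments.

The ranking holds for this saline, but it does not establish which enzyme is most powerful. Even related lyases can have optima five pH units apart, and one that merely yellows a leaf near neutrality may macerate it within hours at its preferred pH. Phosphate adds a handicap by precipitating calcium.

The essential revision is to find each optimum before dialysis. Follow cleavage of 0.2% polygalacturonate at 235 nm with 0.1 mM calcium chloride, using overlapping acetate, MES, Tris and glycine buffers spanning pH 3.8 to 10. Then give each protein its own beaker at its best pH, or the closest one at which it is stable. Spin it and confirm concentration and activity.

Save the liquid from each final dialysis and infiltrate it next to the corresponding enzyme, so that buffer injury is not credited to the protein. Match protein and calcium levels, add inactivated controls, and distinguish soft tissue from dry lesions.

Support for this approach is limited and mainly visual. Keeping a common-buffer treatment would show how much it matters for these four.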